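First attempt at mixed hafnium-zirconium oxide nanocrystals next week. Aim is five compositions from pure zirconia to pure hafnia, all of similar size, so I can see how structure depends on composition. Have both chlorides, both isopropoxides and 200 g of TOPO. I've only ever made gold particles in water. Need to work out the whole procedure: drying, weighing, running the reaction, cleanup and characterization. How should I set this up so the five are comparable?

Make Hf fractions of 0, 0.25, 0.5, 0.75 and 1, keeping total metal, chloride-to-alkoxide ratio and heating identical. Add precursors to fully heated TOPO: hafnia then forms small tetragonal dots, whereas ramping gives monoclinic rods, probably by nucleating early. Practice on zirconia first, with someone trained in air-free work.

- Vacuum-dry one TOPO lot at 110 °C for an hour.
- In a glovebox, weigh 10 g TOPO. Separately, mix and seal 2 mmol chlorides and 2 mmol isopropoxides, both at the target Hf fraction. Account for coordinated isopropanol.
- Heat the TOPO to 340 °C (internal thermocouple). Behind a shield, tip in all the powder against an argon counterflow. Stir for two hours, venting flammable, corrosive vapors into the hood.
- Cool to 80 °C, add toluene, precipitate with acetone and centrifuge. Wash three times.
- Measure phase by XRD, size by low-dose TEM (the beam can change the phase) and composition by XRF.

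Mixed compositions may respond differently, so compare particle volumes, adjust hold times if needed, and repeat the midpoint to gauge scatter.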